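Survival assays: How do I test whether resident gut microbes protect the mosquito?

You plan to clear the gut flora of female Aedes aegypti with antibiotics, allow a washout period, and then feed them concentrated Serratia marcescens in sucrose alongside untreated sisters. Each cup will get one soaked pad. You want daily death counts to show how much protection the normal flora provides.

Look first at what else the mosquitoes can drink. Female Aedes aegypti on dense S. marcescens die sooner when the suspension is their only drink than when they also have water. Water adds a few days to median survival with a virulent wild type, but can add almost two weeks with an attenuated mutant. Since it shifts the gap between bacterial strains, check whether it also shifts the gap between your mosquito groups.

1. Set up treated and untreated females on both bacteria and sterile sucrose.
2. Divide each of these four groups into replicate cups with and without a separate water pad. You will need twice as many females.
3. At 24 to 48 hours, plate six guts per group on selective agar. Require at least four positives in exposed groups and none in controls.
4. Count deaths daily, and report the effect of clearing the flora once for each water condition.

Order enough mosquitoes for all eight groups, and if protection appears in just one condition, name that condition in your conclusion.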